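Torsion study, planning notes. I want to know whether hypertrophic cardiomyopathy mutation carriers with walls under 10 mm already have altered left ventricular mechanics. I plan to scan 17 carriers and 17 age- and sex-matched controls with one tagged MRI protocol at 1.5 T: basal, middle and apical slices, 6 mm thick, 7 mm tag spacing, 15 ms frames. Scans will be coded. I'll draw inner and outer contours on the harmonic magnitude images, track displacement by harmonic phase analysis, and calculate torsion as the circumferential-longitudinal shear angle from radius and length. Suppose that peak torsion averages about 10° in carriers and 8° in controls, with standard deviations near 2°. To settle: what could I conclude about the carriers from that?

Harmonic phase tracking relies on having enough tagged muscle to define a local phase. A wall under 10 mm holds only about one 7 mm tag period, which limits comparisons between wall layers. However, the method is routinely applied to walls of this ordinary thickness, and torsion uses rotation averaged around each slice. Peak torsion also occurs near end systole, before tags fade much.

Hand-drawn contours could alter the tissue sampled and the radius used. A 1 mm error in a radius of roughly 25 mm changes the shear angle by about 4%, with some further effect from the gradient of rotation across the wall. Explaining a 25% difference would require errors of several millimeters, consistently tied to group. With coded scans and no hypertrophy to reveal carrier status, that is unlikely, and random drawing error is already included in the standard deviations.

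The 2° difference has a standard error near 0.7°, giving a 95% confidence interval of roughly 0.6° to 3.4° and p near 0.007. The carriers, as a group, can be concluded to have increased torsion before overt hypertrophy. The distributions overlap too much to classify individuals, and the result does not establish the mechanism or predict progression.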